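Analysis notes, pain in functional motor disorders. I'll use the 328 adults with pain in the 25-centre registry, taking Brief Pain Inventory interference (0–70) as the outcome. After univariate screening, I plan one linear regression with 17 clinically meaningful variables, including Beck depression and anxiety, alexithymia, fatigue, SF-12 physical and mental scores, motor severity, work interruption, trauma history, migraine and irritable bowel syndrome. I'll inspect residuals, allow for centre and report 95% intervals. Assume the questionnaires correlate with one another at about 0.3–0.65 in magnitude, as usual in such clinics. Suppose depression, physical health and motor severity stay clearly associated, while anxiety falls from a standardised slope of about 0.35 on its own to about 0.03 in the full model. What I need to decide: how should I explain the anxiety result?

Each multiple regression slope describes what a predictor adds with the others held constant. Anxiety's univariate slope also includes whatever it shares with depression, fatigue and general health.

Could that overlap make the estimate too unstable to interpret? Correlations of 0.3–0.65 suggest variance inflation factors of roughly 2–3. With 328 patients, 17 predictors and perhaps 40% of variance explained, anxiety's standard error would be roughly 0.07. Its 95% interval would run from about −0.11 to 0.17, well short of 0.35. That is enough precision, so instability is an unlikely explanation for the drop.

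I'll report the fitted interval and write: "Anxiety was associated with greater pain interference on its own, but added little once the other clinical measures were accounted for. Depression, physical health and motor severity remained independently associated." Anxious patients do report more interference, and that association is largely shared with the other measures in the model.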